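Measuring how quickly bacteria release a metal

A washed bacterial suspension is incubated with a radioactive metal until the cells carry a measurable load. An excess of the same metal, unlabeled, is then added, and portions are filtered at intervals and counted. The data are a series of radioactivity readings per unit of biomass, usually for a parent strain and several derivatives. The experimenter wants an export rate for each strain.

The unlabeled metal, called the chase, is also a dose. It competes with the tracer for uptake, so adding more seems safer, but it enters the cells too. When entry outpaces export, the surplus can inhibit the cells and dilute the tracer at the exporters. A tenfold stronger chase that reaches the inhibitory range can lower measured efflux by a third or more. The first two steps below guard against this and matter most.

1. Find the concentration that halves growth (IC50) for every strain. Losing exporters can reduce it more than a hundredfold. Begin near a tenth of each IC50, keeping a large excess over the tracer.

2. Measure total cellular metal by ICP-MS before and after the chase. Counts cannot show unlabeled metal. Parallel cells loaded with an enriched stable isotope give both total metal and retained label.

3. Estimate the fraction of tracer uptake that continues as (Km + L)/(Km + L + U), where Km is the uptake constant, L the tracer concentration and U the chase concentration. If it is substantial, report efflux as a net rate. A parallel chase with 100 µM EDTA suppresses uptake without adding metal, although it may not speed release from starved cells.

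4. Fit C(t) = C0 × exp(−kt), and take k × C0 as the initial rate. Compare k and the fraction retained as well, including an unchased control. A fitted C0 above the measured load inflates the rate.

5. Repeat at several doses. Where label loss slows while total metal soars, move to a lower dose. Total export need not have fallen, because tracer flux is total flux multiplied by the labeled fraction of the exportable pool.

The evidence for this slowdown is narrow, coming mainly from zinc radiotracer in replete cells of one species, and it does not separate inhibition, dilution and surface binding. Starved cells or strong exporters may not show it, so let your own dose series decide.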